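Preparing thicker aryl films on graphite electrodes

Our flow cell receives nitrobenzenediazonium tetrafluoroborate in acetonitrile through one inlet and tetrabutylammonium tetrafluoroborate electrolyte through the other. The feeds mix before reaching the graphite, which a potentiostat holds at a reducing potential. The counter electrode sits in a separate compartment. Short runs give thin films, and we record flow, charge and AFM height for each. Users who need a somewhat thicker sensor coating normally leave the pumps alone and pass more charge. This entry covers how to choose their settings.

Follow the normal practice. A search for an intermediate flow is needed when iodide generates the radicals, because the resulting iodine apparently accumulates and traps them at long residence times. In this cell the electrode supplies the electrons, and neither feed contains iodide. Reduction releases nitrogen, which does not trap aryl radicals, so there is no iodine-driven thickness peak to find.

1. Prepare fresh solutions and a clean graphite surface. Diazonium solutions deteriorate on standing, and contamination makes growth uneven.

2. Purge the solutions, fill the cell and clear any bubbles. A bubble blocks contact with the electrolyte and leaves a bare patch.

3. Keep the established flow. Its job is to replenish diazonium at the electrode, and holding it constant makes new runs comparable with the existing records.

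4. Apply the usual potential and integrate the current. Charge divided by exposed area is a useful guide to how many radicals were generated, although only some of them attach.

5. Coat fresh electrodes at the usual charge and at two and four times that value. A calibration is needed because height is seldom proportional to charge throughout growth.

6. Rinse thoroughly with acetonitrile and dry. Loosely adsorbed material would otherwise inflate the measured height.

7. Scratch a small area to bare graphite and measure the AFM step at the same position on each electrode. Use a force that leaves uncoated graphite intact. The Raman D/G ratio reports bonding to the substrate and cannot replace this measurement.

8. Select the smallest charge that reaches the target, and confirm it on another electrode to check repeatability.

9. If height levels off while the current decays, try a modestly more negative potential and recalibrate. The growing film hinders electron transfer, so a plateau is ordinary behavior and extra time alone may add little.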